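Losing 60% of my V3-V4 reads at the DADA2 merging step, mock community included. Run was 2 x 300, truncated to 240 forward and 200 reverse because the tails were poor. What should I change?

You have almost certainly truncated away the overlap. Longer V3-V4 amplicons are about 465 bases with primers, or 430 without, and DADA2 needs 12 overlapping bases, so your 440 falls short.

If primers are removed beforehand with cutadapt, try truncLen=c(260,200). If you use trimLeft, truncation lengths include the primers, so try c(280,210). Set maxEE=c(2,5), relaxing the forward limit if filtering losses are heavy.

Test on the mock first, looking for roughly 90% merging and all expected members. Discard the current table, since it is biased towards shorter amplicons. If the tails are too poor to merge, forward reads alone usually give good family and reasonable genus assignments.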